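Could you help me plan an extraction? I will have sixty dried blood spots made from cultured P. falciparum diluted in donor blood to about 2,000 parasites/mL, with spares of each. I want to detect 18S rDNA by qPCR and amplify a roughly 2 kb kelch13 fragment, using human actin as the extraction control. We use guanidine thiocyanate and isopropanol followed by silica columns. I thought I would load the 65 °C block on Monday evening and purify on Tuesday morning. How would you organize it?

The usual approach is to lyse overnight to release as much DNA as possible and let actin vouch for the extraction. With spots like yours, that leaves parasite 18S undetectable while actin improves. You would get convincing negatives from blood that you know contains parasites. Move the whole extraction to Tuesday and proceed as follows.

1. Prepare 3 M guanidine thiocyanate with 16.7% isopropanol by volume. Be exact with the alcohol, because at 10% the parasite signal falls sharply and actin gives almost no warning.
2. Divide the spots into batches that you can purify without delay. Add a known low-density positive spot and a blank to each.
3. Lyse the punches for 18S qPCR for **one hour at 65 °C**. This is the change that matters most.
4. Give the punches for kelch13 **two hours**, since that long target amplifies better with the extra hour. Do not stretch it further, as the point at which loss starts is uncertain.
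5. Go straight to the columns. Any spots you cannot finish that day should stay dry.
6. Read the controls first. The blank must be clean and the positive must amplify. If the positive fails, distrust that batch's negatives however strong actin is, and check the alcohol, buffer and PCR. Also repeat any negative whose own actin fails.

The reason for the overnight loss is unknown. Some isopropanol may evaporate, leaving parasite DNA poorly bound to silica, but that is unproven, so I would not count on tighter caps to solve it. Short lysis works whatever the cause. The evidence comes from one cultured strain in laboratory spots, which is close to your setup.

If any of these samples ever test negative after a night in this hot buffer, re-extract their spares. For this run, leave everything dry on Monday and start on Tuesday morning.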